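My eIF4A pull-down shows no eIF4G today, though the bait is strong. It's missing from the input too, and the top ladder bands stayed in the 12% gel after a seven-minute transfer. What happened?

Your eIF4G almost certainly stayed in the gel. It runs at around 220 kDa, and seven minutes is too short to move it out of 12% acrylamide, as the stranded ladder bands show. eIF4A, at about 46 kDa, transfers easily, so the pull-down itself may be fine.

Rerun the remaining input and eluate with these changes:

- Use a 4 to 15% gradient or a 7.5% gel, either of which keeps both proteins on one blot.
- Wet transfer to 0.45 µm PVDF overnight at 30 V in the cold, or at 100 V for two hours with cooling. Use Tris-glycine with 10% methanol and 0.02 to 0.05% SDS.
- If you only have the rapid system, use its high molecular weight program for 10 to 15 minutes, within the manufacturer's limits.

Before blocking, check that the top markers transferred and that Ponceau shows large proteins. If you have no sample left but the gel is still moist and unfixed, try wet transferring it onto a fresh membrane now.

Should the input stay blank after a good transfer, test the antibody on fresh lysate with protease inhibitors, since eIF4G is easily cleaved. Only revisit the pull-down conditions if eIF4G appears in the input but not the eluate.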